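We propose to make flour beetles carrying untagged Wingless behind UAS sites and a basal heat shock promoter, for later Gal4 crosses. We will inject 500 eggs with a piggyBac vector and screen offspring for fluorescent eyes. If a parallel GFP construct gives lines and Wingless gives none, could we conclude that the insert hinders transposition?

Review. This presumes that an unactivated gene has no output. Low output can look like full activity when the response is sensitive enough. Uninduced Pichia yeast can stain as darkly for a secreted protein as induced yeast, probably because slight expression saturates the stain.

Your basal promoter could supply the trace, and beetle development the sensitivity. Dead carriers would then be mistaken for failed transposition.

In Drosophila, untagged Wingless and several other Wnts in pUASTattB can kill without Gal4, probably through leak, although labs disagree about Wingless. Insulated backbones can succeed where more embryos, dilution and cooling fail. For beetles this is only a suspicion. Include a version with flanking insulators from the start, and compare larval and pupal survival for both versions with GFP.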